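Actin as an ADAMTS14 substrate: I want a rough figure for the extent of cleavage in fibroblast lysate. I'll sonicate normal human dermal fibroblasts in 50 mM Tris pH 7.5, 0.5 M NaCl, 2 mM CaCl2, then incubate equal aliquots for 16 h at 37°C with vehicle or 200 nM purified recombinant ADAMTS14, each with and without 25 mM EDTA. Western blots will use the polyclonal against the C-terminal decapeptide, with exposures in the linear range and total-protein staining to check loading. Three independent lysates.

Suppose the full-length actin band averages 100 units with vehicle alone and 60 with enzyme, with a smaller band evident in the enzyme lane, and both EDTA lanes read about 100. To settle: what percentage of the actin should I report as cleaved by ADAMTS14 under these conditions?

Sixteen hours at 37°C gives the fibroblasts' own proteases time to cut actin, so I would first ask whether they explain the loss. They are equally present in the vehicle aliquot, however, and that reads the same as the EDTA lanes, so background cleavage by metalloproteases or calpains is negligible. EDTA-insensitive proteases could have lowered all four lanes, but would not create the difference between vehicle and enzyme.

The effect could also come from a contaminant in the enzyme preparation or a lysate protease that ADAMTS14 activates. EDTA sensitivity argues against most non-metalloprotease contaminants, and with purified enzyme at 200 nM, direct cleavage is the simpler explanation. You would need purified actin and a catalytically inactive mutant to prove it, but not for this estimate.

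I would report about 40% cleaved, calculated as (100 − 60)/100, and describe it as an ADAMTS14-dependent, EDTA-sensitive loss of full-length actin relative to vehicle after 16 hours in lysate. The smaller band supports cleavage and shows that a fragment retains the C-terminal epitope. Keep the calculation on the full-length band, since fragments may transfer differently or be degraded further.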